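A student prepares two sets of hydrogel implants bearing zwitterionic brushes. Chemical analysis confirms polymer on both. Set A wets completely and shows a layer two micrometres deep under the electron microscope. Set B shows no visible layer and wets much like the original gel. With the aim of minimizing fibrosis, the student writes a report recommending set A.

1. What does this quick verdict get wrong? It equates wetting with protection. Micrometre brushes can roughen gels and provoke much heavier fibrosis than no coating.

2. How should the implants be made? Add sacrificial initiator so that conversion × [monomer]/[free initiator] is about ten. These short, smooth brushes can prevent encapsulation while looking just like set B.

3. What would justify choosing B? Profilometry should show that it is no rougher than uncoated gel. Because the evidence is limited and roughness is unproven as the cause, also compare capsules with uncoated controls in animals.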